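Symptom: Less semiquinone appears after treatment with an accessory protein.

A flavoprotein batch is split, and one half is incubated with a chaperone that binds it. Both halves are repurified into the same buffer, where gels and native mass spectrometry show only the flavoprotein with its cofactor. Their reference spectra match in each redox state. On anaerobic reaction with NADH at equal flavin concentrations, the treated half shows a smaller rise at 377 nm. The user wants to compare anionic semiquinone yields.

Use ordinary spectral fitting. Absorbance can undercount a semiquinone when a partner is bound during the measurement and weakens the radical's spectrum. That situation calls for mixing preformed radical with the partner and measuring yields by calibrated electron paramagnetic resonance. Here the chaperone was removed before the reaction, so the free-protein references describe what is in both cuvettes.

1. Subtract the buffer baseline and confirm that both reactions received the same amount of NADH.

2. Fit the full spectra as A(λ) = path length × Σ εᵢ(λ)cᵢ. Include oxidized flavin, semiquinone, hydroquinone, NADH and any charge-transfer complex. This step matters most, because hydroquinone formation and NADH consumption can both offset the rise at 377 nm.

3. Check that the residuals show no pattern and that the flavin species add up to the amount loaded.

4. Divide fitted semiquinone by total flavin at matched times, and repeat with independent preparations.

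If the treated protein still gives a smaller fraction, report a lower semiquinone yield under these conditions.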